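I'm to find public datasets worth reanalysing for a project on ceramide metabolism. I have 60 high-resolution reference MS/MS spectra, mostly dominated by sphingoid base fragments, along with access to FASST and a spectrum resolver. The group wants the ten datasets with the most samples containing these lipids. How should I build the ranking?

Simply adding up hits would hand the decision to a score computed on reduced data. Such reduction keeps the conspicuous features and probably hides the lesser ones that distinguish near neighbours. FASST works from simplified spectra, and my conspicuous fragments are common to many sphingolipids. A dataset could therefore collect plenty of hits with little evidence for my ceramides, and we'd spend months on the wrong ten.

I'll use the reported cosine just to gather candidates. Then I'll pull every hit's raw spectrum through the resolver and score it again, unfiltered, matching peaks one-to-one within 0.02 Da and including unmatched peaks in the denominator. My starting rule will be a cosine above 0.7 and three matched ions. I can't predict which queries will lose most, so I'll record survival for each, and rank datasets by the number of distinct samples that still have a match.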